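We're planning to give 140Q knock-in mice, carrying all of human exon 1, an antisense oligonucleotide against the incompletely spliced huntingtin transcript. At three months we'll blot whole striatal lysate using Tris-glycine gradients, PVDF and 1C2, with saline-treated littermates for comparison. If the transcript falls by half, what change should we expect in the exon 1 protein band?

Your prediction depends on seeing a scarce product before treatment, with a method that may only suit its larger relatives. If the baseline is invisible, success and failure look alike.

Your saline lanes may show no such band. Despite the expanded tract, 1C2 can miss endogenous exon 1 protein, and PVDF can lose it. Unchanged longer fragments might then persuade you that the oligonucleotide did nothing. Even a visible band needn't halve, since proteolysis may also supply it.

Other labs have had varying results, so first compare your setup with mEM48 on nitrocellulose, using untreated tissue. Start at 1:50 and include the stacking region to see aggregates as well. Identify the soluble band by its absence from wild type and its alignment with repeat-matched exon 1 transgenic lysate, around 50 kDa on your gels or perhaps 100 kDa on Tris-acetate. Begin dosing once you can measure it.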